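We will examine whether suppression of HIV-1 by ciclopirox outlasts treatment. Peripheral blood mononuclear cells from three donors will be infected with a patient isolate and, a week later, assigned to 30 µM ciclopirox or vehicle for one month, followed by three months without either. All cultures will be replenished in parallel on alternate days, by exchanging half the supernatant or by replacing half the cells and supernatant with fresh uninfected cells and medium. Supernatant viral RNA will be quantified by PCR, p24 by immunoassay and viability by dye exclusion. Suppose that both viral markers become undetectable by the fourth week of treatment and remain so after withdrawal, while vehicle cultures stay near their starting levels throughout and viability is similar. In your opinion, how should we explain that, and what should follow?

Each exchange removes half the free virus, and some also remove half the cells, so infection persists only by spreading to new cells. Could washout alone explain the disappearance? Vehicle cultures undergo the same dilution and hold their levels, so replication ordinarily makes up the loss. The difference is due to ciclopirox, and similar viability argues against general cell killing.

The best explanation is that the drug suppressed replication until the infection died out, as remaining infected cells died or were removed. Three drug-free months with fresh target cells gave ample opportunity for rebound. Suppression therefore outlasted treatment in these cultures, which justifies testing more isolates and then tolerable exposures in animals.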